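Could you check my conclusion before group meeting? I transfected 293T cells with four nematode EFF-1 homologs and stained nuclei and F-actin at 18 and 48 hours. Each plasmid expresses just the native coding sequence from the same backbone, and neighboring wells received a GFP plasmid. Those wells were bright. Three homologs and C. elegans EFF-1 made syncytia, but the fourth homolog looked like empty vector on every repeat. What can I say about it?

Report no detectable fusion in 293T cells under these conditions. I would ask for recloning if the gene sat upstream of IRES-GFP, because that cassette can make a weak fusogen look inactive even in green cells. Your GFP is on its own plasmid in other wells, and each homolog is already untagged and alone on its transcript, which is the format a retest would use. Your positive control also worked, so keep the call. Next, examine whether the fourth protein is made and reaches the cell surface.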